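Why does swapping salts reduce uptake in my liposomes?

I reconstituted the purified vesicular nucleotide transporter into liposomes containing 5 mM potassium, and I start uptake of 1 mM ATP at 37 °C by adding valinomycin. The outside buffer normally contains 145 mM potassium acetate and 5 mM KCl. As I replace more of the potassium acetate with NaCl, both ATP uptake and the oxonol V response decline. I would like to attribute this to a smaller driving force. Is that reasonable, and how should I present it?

Best answer: Data like these arise because valinomycin lets potassium flow inward down its gradient, making the liposome interior positive and drawing in negatively charged ATP. Replacing external potassium with sodium shrinks that gradient, so voltage and uptake fall together.

A decline with added chloride would need another reading in chromaffin granule membrane vesicles energized by their V-ATPase. There, chloride has an optimum that climbs with ATP concentration, and uptake collapses beyond it even though most of the potential survives. You have purified protein driven by a potassium diffusion potential, a system that shows no clear inhibition at high chloride. Your interpretation is therefore the appropriate one, and you can use the standard analysis.

1. At each salt composition, subtract the uptake of matched protein-free liposomes. Use time points from the linear phase, and express the result as a rate per milligram of protein.

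2. Calculate the expected potential, inside relative to outside, from the Nernst equation. At 37 °C, the potential in millivolts is 61.5 × log10([K⁺]outside / [K⁺]inside). Include any potassium that comes with your ATP stock or pH adjustment.

3. Tabulate the values. With 5 mM inside, external concentrations of 150, 50 and 10 mM correspond to about +91, +62 and +19 mV. Label these as calculated potentials, since leaks can make the real ones smaller.

4. Plot the oxonol response against the calculated potential to show that the voltage changed in the intended direction. The dye response need not be linear over the whole range.

5. Plot uptake rate against the same potential, showing the variation among independent reconstitutions. Include a condition without valinomycin to show how much uptake occurs without the imposed voltage.

You can then report that uptake decreases as the inside-positive potential is reduced, giving the buffer compositions in the legend.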